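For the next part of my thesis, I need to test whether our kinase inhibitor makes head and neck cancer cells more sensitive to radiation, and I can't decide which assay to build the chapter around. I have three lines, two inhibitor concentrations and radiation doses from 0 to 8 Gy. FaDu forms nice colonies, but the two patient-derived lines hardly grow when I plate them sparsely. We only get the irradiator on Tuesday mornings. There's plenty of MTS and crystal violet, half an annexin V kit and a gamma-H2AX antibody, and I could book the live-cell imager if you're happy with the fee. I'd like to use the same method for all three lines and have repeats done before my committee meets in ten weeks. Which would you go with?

I'd build it around a multiday regrowth assay with a crystal violet endpoint, plated densely enough to keep the patient lines happy. Add clonogenics in FaDu alone, since your committee will expect them and agreement would support the shared method.

Spend two weeks finding densities that grow without reaching confluence over five or six doublings, usually 7 to 14 days, in 24- or 48-well plates. Then seed Monday, add vehicle or inhibitor one to two hours before Tuesday's irradiation, and give 0, 2, 4, 6 or 8 Gy, with one plate per dose and triplicate wells. Wash out at 24 hours, feed regularly and fix each line before its controls fill the well. Three independent runs should finish by week seven, leaving spare Tuesdays.

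Normalize each curve to its own 0 Gy wells with the same drug concentration, which separates sensitization from drug toxicity. Compare the radiation doses giving 50% inhibition, and report relative growth rather than clonogenic survival. Look before staining, because enlarged, arrested cells still take up dye. If they're common, count stained nuclei.

A three-day MTS or annexin assay would miss much of the delayed death. Save gamma-H2AX for a repair follow-up at 1 and 24 hours. The imager is only worth the fee if the pilot shows no workable fixed endpoint.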